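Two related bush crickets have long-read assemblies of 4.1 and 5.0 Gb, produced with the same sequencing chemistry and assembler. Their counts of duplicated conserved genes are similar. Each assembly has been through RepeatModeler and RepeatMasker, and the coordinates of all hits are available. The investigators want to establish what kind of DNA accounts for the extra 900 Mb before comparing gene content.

Most people would subtract one RepeatMasker table from the other and call the remainder unique DNA. Consider, though, how the bases arose.

Transposition scatters copies, which library discovery is designed to recognize. Replication slippage expands short motifs, which RepeatMasker detects directly. Unequal crossing over can expand longer units into enormous arrays. Long reads carry these into an assembly, but both searches can miss them, so satellite growth can look like a gain of unique sequence.

Let R be the positions RepeatMasker covers. To find arrays without recounting transposons, hardmask the interspersed hits and run Tandem Repeats Finder with `2 7 7 80 10 50 500 -d -h -l 10`. One array can match several periods, so merge the hits into a set T. For assembly length G and remaining length U:

G = |R| + |T outside R| + U.

Subtracting between species gives:

900 Mb = Δ|R| + Δ|T outside R| + ΔU.

The middle term could be negligible or dominant, so measure it in both. Softmask R ∪ T before predicting genes. Before crediting any transposon class, try a second pipeline, because matching interspersed sums do not imply matching parts.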